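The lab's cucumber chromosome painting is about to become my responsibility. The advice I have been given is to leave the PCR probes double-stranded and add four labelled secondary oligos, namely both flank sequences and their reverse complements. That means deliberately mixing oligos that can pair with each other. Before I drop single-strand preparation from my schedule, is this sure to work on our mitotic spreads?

I can rely on it to paint: the method works across all seven cucumber chromosomes, and with both TAMRA and FAM. Four secondaries paint more brightly than two, and about as well as single-stranded probes with two. That advantage is established for chromosome 5 of line 9930 with TAMRA, so for other paints I expect it without a guarantee. The complements do anneal, but too little to cancel the gain, whereas omitting them leaves two of the probe's four binding sequences unused. I will drop strand preparation and co-hybridize with all four, labelled at both ends.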